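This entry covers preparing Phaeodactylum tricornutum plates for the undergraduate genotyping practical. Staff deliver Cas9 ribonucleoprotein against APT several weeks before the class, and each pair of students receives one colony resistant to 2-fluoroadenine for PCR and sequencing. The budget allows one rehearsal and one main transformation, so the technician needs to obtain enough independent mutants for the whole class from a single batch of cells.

1. Leave cells unselected for about two days so that leftover APT protein declines.
2. **Supplement the half-salinity L1 plates with 5 µg/ml adenine alongside 10 µM 2-fluoroadenine.** Drug-only plates yield considerably fewer mutants, and supplemented plates remain selective.
3. Keep the adenine even though it harms wild-type cells and mutants lack its salvage enzyme, because neither fact predicts mutant recovery.
4. During the rehearsal, compare verified mutants per cell plated with and without adenine, because supporting evidence is limited. Guide-free controls should remain blank on both.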